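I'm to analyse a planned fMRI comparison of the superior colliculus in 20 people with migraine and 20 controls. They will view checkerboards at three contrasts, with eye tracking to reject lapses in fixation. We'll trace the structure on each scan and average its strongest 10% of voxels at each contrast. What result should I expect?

Patients might look away from the pattern, but the eye tracker covers that.

More awkward is that a tiny target gets defined in only one way. When every measurement depends on one analytical decision, the error bars leave that decision out. Evolutionary dates behave like this: realigning the same DNA can push a lineage's age far beyond its resampling interval.

My tracing method is that alignment. I might get a convincing migraine effect that another boundary wouldn't support, and I can't predict its direction. Next door, in the inferior colliculus, a tinnitus increase obtained with this recipe can vanish under a template with fixed voxels. The outline appears chiefly responsible, and can move patients more than controls. That is unexplained, so for migraine I can only suspect it.

I'll cross blind tracings and a template with two selection rules, the top 10% per contrast and the top 10% from one overall F-test. Keeping participants and model unchanged, I'll report four estimates, and claim a difference only if its sign and approximate size hold across outlines.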